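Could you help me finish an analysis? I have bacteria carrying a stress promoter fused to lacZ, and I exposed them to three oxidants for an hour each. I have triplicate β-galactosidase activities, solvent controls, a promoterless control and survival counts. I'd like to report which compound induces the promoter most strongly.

Base that ranking on mRNA. Oxidants can lower LacZ activity itself, each to a different extent, and none of your controls would reveal it.

Repeat the exposures and run quantitative RT-PCR for lacZ and the native transcript. With ΔCt as target Ct minus a steady reference's Ct, efficient amplification gives fold = 2^(ΔCt control − ΔCt treated).

Also apply each dose to untreated LacZ extract and to cells carrying a constitutive fusion. Trust your enzyme ratios only where the extract keeps its activity and the cells' activity keeps pace with their lacZ mRNA.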